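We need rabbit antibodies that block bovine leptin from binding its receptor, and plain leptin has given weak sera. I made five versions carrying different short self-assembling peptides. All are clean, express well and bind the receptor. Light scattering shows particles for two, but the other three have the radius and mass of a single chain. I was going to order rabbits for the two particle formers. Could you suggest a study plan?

Make room for the other three if you can. A fusion that looks monomeric by both DLS and SEC-MALS can still induce much stronger responses than unfused antigen, possibly because weak oligomers form in tissue. You need blocking sera, so there is no reason to set a minimum size.

If places are limited, immobilize the receptor on an SPR chip, inject each fusion and plain leptin at 200 nM for two minutes, and follow dissociation for fifteen. Plot ln(R/R0), the log of the fraction of signal remaining, against time. Across about six repeats, a consistently shallower slope favors a fusion, although an unchanged slope does not exclude it. Longer lymph node retention, followed for at least 72 hours, is another possible hint. Neither is a validated predictor.

Choose varied peptide types, including apparent monomers, and immunize alongside unfused leptin with identical boundaries, dose and adjuvant. Measure receptor blocking, leptin titers and anti-peptide titers. The evidence behind this advice is narrow and comes from mice, so let your rabbit sera decide.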